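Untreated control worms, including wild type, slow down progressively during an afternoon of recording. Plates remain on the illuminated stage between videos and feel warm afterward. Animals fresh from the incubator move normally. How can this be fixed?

The stage is almost certainly heating your plates. Keep them in the incubator or a box at assay temperature, bring out one at a time, and switch off the lamp between videos. Give every plate the same settling time and a short, fixed recording.

If plates still warm up, dim the lamp and raise the camera gain, add a heat-absorbing filter, or lift the plate on a glass spacer. A red or near-infrared LED is the best lasting fix, as it runs cooler and avoids the blue light worms react to.

Check with a thermocouple in a spare agar plate, aiming to stay within 1°C of rearing temperature, and record fresh wild type at the start and end. Interleave genotypes from now on, and repeat earlier comparisons where strains were recorded in sequence.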